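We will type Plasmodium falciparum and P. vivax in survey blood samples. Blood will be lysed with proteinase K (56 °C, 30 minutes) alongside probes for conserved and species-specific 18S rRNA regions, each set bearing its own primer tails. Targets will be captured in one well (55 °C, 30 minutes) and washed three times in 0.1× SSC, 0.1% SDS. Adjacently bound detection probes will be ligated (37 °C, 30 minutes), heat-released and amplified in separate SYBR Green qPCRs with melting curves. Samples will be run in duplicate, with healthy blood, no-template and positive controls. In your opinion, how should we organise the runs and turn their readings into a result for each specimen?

Let's follow one 18S rRNA molecule. It leaves its ribosome during lysis and meets blood RNases, so our first question is whether it survives. Proteinase K in a denaturing lysis mix is destroying those enzymes at the same time, and we need only the stretches spanning the capture and detection sites to remain intact. With thousands of copies or more per parasite, modest damage matters only near the detection limit.

Next it is tethered to the well and washed. Low salt weakens its duplexes, but properly designed probes should hold at room temperature while free probes leave. We drain the SDS wash well, and the ligase joins adjacent probes. From here our information is in DNA, so damage to the RNA during heat release costs us nothing.

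Could sharing a well confuse the products? The sets occupy different sites and carry different primer tails, and we amplify them separately. An abundant falciparum product therefore cannot use up the vivax reaction's primers. One eluate can serve all three assays, and it can wait in the freezer.

So we first run the conserved-region qPCR on every specimen in duplicate, then run both species qPCRs on the retained eluates of positives. In a mostly negative survey, that saves nearly two thirds of the reactions. We accept a run when positive controls amplify and healthy blood and no-template controls show no specific product. A well counts as positive when it amplifies within our validated cutoff and its melting peak matches the corresponding control, and we repeat discordant duplicates. We report genus-negative specimens as Plasmodium not detected. Genus-positive specimens are P. falciparum, P. vivax or mixed, according to which species reactions are positive. If neither is, we repeat and then report untyped Plasmodium, which could be a low-density infection or another species.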